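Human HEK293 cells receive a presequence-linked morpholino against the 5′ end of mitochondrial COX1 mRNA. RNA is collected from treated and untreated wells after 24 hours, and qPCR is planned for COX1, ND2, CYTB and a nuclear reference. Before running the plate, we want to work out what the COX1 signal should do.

Expect a possible steep, selective fall, and calculate 2^(−ΔΔCt) against both nuclear and untargeted mitochondrial references. Steady-state abundance equals synthesis rate divided by decay constant. Morpholinos cannot cleave RNA, but cells can alter either term, so constant abundance does not follow. This blocker can deplete COX1 mRNA quickly in cells, though not in isolated mitochondria. Internal-site binding spares both translation and RNA, suggesting that impaired translation is responsible. Yet labs inexplicably disagree on whether ribosome inhibitors lower, raise or spare this mRNA, and transcripts differ. Therefore, measure each target yourself and confirm silencing by labeling new proteins.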